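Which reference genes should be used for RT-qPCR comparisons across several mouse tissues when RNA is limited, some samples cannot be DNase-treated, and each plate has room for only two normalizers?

I would start with Tbp and Hprt, using intron-spanning assays and normalizing to their geometric mean. They belong to unrelated pathways, are reasonably stable in many mouse tissues, and are expressed closer to typical targets than 18S is. No pair is constant everywhere, though. Hprt runs high in brain and Tbp in testis, so confirm the choice in your own panel.

Run one pilot plate with three or four samples per tissue, covering your experimental groups, and compare those two with Polr2a and Hmbs. Use equal RNA input, rank them with geNorm or NormFinder, and keep the best pair, ideally with tissue means within about one cycle. If input is so low that Tbp comes up beyond about cycle 30, Rplp0 or Ppia will give a stronger signal, but both have processed pseudogenes.

Pseudogenes matter for your untreated samples because they lack introns and can amplify even with junction-spanning primers. That is also a reason to avoid Gapdh and Actb, which vary widely among tissues anyway. Choose primers flanking an intron longer than 1 kb, check them against the mouse genome in Primer-BLAST, and test them on about 10 ng of mouse genomic DNA, which costs you no RNA. Then run no-RT controls on representative untreated samples from each tissue, for targets too. They should be blank or at least five cycles later, corresponding to about 3% of the signal or less. These controls miss RNA from any transcribed pseudogene, so if genomic DNA gives a cDNA-sized product, move the primers' 3' ends onto bases that differ from the copy.

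To stretch the RNA, reverse transcribe the same amount throughout, say 100 to 200 ng, dilute the cDNA fivefold, and use 2 µL per 10 µL reaction. Duplexing the references with probes saves more material and wells, provided efficiencies remain at 90 to 110%. Include a pooled cDNA calibrator on every plate.

If no pair holds steady, compare groups within each tissue, and report differences between tissues as copies per nanogram of RNA using a standard curve or digital PCR.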